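**Signals that change compartments**

Finding a molecule in a compartment tells us little about how it got there if compartments can exchange it through the surrounding liquid.

Consider plasma cells held in nanovials, small open particles that catch each occupant's antibodies. During bulk loading, antibody wanders between particles, and non-secretors acquire a signal. A soluble blocker, present during loading and removed before measurement, intercepts the strays.

Even closed containers are vulnerable. In some enzyme selections, each gene sits in a lipid vesicle and is copied only if a nucleotide is supplied by its enzyme. Inactive genes nevertheless multiply near active ones, probably because the nucleotide crosses membranes. If so, both assays credit a compartment with something obtained from the common bath.

**Worked case**

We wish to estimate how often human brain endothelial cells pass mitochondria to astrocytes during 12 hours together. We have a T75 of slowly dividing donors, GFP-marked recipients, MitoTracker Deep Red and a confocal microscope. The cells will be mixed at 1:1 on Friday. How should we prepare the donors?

Stained donors resemble the secretors and active vesicles, because they continue to emit dye after rinsing. Astrocyte mitochondria capture it, raising the estimate without any organelle moving. But whereas those sources manufacture their signal, our donors hold a finite load, so time can substitute for a blocker.

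For these cells, the time needed is about a day. On Thursday, stain the attached donors at 100 nM for 20 minutes at 37°C. Rinse with PBS, wash five times with 10 mL medium, and incubate for 24 hours in 12 mL dye-free medium. On Friday, rinse, trypsinize, and wash the pellet twice in 10 mL before mixing. Hold some donors above astrocytes in a 0.4 µm insert for the 12 hours, and confirm that those astrocytes match unstained-donor controls.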